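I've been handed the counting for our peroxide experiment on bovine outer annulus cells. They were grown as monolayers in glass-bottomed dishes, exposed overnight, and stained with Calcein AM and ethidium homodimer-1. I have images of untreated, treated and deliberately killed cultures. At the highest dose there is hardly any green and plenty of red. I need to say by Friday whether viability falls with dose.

Could those missing green cells be alive? That happens in pieces of outer annulus, where dense matrix seems to exclude Calcein AM while ethidium gets through, so healthy tissue reads a few percent viable. There I'd use Collagenase P first (1 mg/mL, 1 hour, 37°C) and fresh controls for each region, since killed controls can't reveal it.

But these are monolayers, directly bathed in dye, so digestion has no purpose. I'll set thresholds on the untreated and killed dishes, calculate 100 × green/(green + red), and read a decline as real death.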